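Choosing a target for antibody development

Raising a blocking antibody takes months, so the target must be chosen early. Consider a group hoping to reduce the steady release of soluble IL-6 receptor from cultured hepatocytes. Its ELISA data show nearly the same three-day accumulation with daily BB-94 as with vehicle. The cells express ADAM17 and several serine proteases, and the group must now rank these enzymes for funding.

Days of unstimulated shedding can depend on ADAM17 yet respond only weakly to BB-94, even with high daily doses. Ranking by drug response could therefore discard the right target. How widely this happens is unknown, so test before ranking. Establish stable knockdown with two independent shRNAs, verify depletion before and after collection, and compare soluble receptor per cell with a non-targeting control. Keep ADAM17 if both lower release. Suppression by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, adds support. Demote it only if strong depletion leaves release unchanged within tight confidence limits.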